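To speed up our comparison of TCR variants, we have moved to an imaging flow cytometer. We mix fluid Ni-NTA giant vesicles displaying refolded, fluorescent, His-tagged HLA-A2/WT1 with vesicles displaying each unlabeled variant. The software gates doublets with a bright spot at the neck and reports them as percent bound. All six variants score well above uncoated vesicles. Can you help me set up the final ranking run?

Add a tube containing only the HLA-A2 vesicles, and treat it as the most important sample in the run. Refolded, labeled class I can link vesicles and concentrate at the neck by itself. Those doublets pass your gate, so even an inactive variant could beat the uncoated control.

Keep the protein loading, total vesicle concentration and incubation time the same in that tube. Include CD2 alone as a negative control and CD2 vesicles plus CD58 vesicles as a positive one.

Stain the TCR vesicles with a spectrally separate lipid dye, then split the doublet gate into HLA–HLA and HLA–TCR events. Draw masks for the neck and each free rim, subtract background, and compute the neck's mean divided by the sum of the two rim means. Simple overlap should give 1, which you can check with a lipid dye. Rank variants using mixed doublets from at least three preparations, with the HLA-only result shown beside them.

Self-binding is documented by just one laboratory, and flow may separate weak pairs. Your HLA-only tube will show how many survive.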